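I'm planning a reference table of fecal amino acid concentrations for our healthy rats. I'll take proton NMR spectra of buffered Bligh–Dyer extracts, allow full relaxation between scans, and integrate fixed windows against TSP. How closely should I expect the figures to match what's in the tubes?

Saturation is the usual fear, but full relaxation disposes of it. I would look instead at treating a whole window as one substance, since anything else that registers there gets counted too. Tumor imaging has this trouble with enzyme-activated probes: unactivated probe left on tissue still glows, and is scored as enzyme activity.

In your tubes the unwanted contribution probably comes from residual macromolecules. Expect figures that tend to run high, especially for scarce amino acids, with scatter you might mistake for biology. No typical size is established.

Bligh–Dyer extracts can keep a broad, sample-dependent background at 1–5 ppm, however sharp their peaks. Build the table from ultrafiltered fecal water instead. Wash 3 kDa filters ten times to clear their glycerol, then spin samples for 30 minutes at 14,000 × g and 4 °C. Check that the baselines agree, and verify key entries by standard addition.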